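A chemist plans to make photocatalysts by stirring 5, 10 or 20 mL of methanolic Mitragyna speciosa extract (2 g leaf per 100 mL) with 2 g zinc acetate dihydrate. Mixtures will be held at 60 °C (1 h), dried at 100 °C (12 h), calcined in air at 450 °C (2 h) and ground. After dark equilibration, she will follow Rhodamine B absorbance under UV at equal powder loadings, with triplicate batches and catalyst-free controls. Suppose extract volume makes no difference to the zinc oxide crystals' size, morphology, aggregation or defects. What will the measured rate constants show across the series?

If the crystals have the same size, morphology, aggregation and defects, equal loadings should offer the same surface area, light absorption and charge recombination, and so give the same rate constant.

Residue from the extract could undo this if larger volumes left enough carbon or ash to shade or coat the oxide. However, 2 g of zinc acetate dihydrate yields about 0.74 g of ZnO, while even 20 mL of extract represents only 0.4 g of leaf and roughly 0.1 g or less of dissolved solids. Two hours in air at 450 °C should burn off nearly all of that organic matter. Methanol extracts little mineral material, so the ash should be a few milligrams at most, unlikely to shift the rate appreciably. Dark equilibration accounts for initial dye adsorption, and the catalyst-free controls account for direct photolysis.

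The straightforward expectation holds. The 5, 10 and 20 mL preparations should give the same apparent first-order rate constant within batch-to-batch scatter, with all three bleaching Rhodamine B clearly faster than UV alone.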